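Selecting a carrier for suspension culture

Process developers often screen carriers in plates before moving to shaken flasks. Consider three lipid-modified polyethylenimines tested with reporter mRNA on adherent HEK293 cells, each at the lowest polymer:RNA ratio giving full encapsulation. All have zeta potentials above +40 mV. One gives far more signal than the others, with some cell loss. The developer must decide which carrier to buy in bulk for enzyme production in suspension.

Measure particle size before ranking the carriers. At low ratios, even fully bound, highly charged complexes can aggregate. Aggregates probably settle onto adherent cells, increasing expression and toxicity, and that lead may vanish in shaken flasks. Size each preparation after its actual complexation time. Remake micron-sized ones near pH 5.4 at unchanged composition, with buffer-only and polymer-only controls. If size falls and survival improves, aggregation is implicated. Then try two, four and eight times the polymer, which may prove gentler, and compare dispersed, tolerated preparations by enzyme yield in suspension before purchasing.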